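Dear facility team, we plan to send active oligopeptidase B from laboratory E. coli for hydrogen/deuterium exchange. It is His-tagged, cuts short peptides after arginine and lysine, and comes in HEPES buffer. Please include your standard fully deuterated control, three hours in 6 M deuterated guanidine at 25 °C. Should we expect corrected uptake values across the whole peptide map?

Thanks for the details. Your control would hold a catalyst and a possible substrate together for hours. Unless the reaction stops at once, the species you hope to measure dwindles as its products accumulate. Lipid biochemists meet this in yeast membranes, where resident enzymes split newly made ricinoleoyl-CoA so quickly that hardly any seems to have formed.

In your tube, the substrate would be the enzyme's own unfolded molecules. Its relative, prolyl oligopeptidase, can cleave itself in 6 M guanidine despite also preferring short peptides, probably because some molecules stay active while others unfold. For your enzyme this is only a suspicion, but peptides containing arginine or lysine could disappear, leaving them without individual back-exchange corrections.

We suggest paired controls to settle it. Please send a tight-binding active-site inhibitor. We'll try a 13-fold excess for 30 minutes and verify that activity is gone before adding guanidine. A second tube will get solvent alone, since covalent inhibition can mask the catalytic peptide. We'll compare both with the undeuterated reference. If peptides containing those residues fade only without inhibitor, that indicates self-cleavage, and we'll correct them using the inhibited tube.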